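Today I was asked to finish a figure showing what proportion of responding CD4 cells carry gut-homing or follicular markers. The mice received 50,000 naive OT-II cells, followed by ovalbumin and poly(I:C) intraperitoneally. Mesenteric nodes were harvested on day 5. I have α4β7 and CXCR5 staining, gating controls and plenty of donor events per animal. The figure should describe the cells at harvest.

Does the input number matter here? It would on day 3, when 50,000 or more cells yield a greater α4β7+ share than 5,000 do, the reverse of what competition suggests. But these nodes were taken on day 5, when that difference has gone, and CXCR5 frequency has no detectable dose dependence anyway. I can use the ordinary analysis without another cohort. I will gate live donor CD4 cells, divide marker-positive events by total donor events for each mouse, and plot the percentages with means and confidence intervals. My legend will give the dose and day.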